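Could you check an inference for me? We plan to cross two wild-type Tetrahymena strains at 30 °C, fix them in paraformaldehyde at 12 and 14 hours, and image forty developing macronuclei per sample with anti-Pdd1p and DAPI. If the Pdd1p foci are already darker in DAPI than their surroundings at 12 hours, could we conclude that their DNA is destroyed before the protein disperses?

You would be dating the loss of a substance by the weakness of one label. That works only if the substance labels equally well wherever it sits. Otherwise, material that is present but stains badly gets scored as gone, and its disappearance is placed too early.

Your foci would probably mislead you in that direction. These heterochromatin bodies look faint in DAPI while staining strongly with an antibody against DNA, and in situ hybridization finds germline-limited sequences inside them. The likeliest reading is that they are rich in DNA that binds DAPI poorly. Dark foci at 12 hours therefore wouldn't establish your order of events. The reason for the poor staining is unknown, and propidium iodide might share the bias.

Keep both time points, but assess the DNA with a sequence-independent antibody to double-stranded DNA, raised in a different species from your anti-Pdd1p. Titrate antibody and permeabilization until the contrast between foci and nucleoplasm stops changing, and check that the signal is sensitive to DNase but not RNase. Draw the foci from Pdd1p in single confocal sections, and report antibody and DAPI staining relative to nucleoplasm in identical regions.

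Support this with FISH for a repeated eliminated element, hybridizing before you immunostain. Overlap with Pdd1p would let you say that this DNA is still present at that hour, though not whether it has been excised.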